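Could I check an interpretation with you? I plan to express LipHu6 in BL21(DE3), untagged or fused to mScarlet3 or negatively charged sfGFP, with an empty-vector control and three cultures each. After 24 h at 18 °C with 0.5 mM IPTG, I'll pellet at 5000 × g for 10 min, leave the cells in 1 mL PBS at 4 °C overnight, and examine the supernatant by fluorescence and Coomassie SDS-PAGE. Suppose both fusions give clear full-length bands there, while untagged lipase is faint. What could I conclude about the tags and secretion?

E. coli keeps its proteins behind two membranes and a cell wall, and the soak collects whatever gets past them into a small volume. Coomassie then shows how much fusion is there, whether it is full length, and what came out with it. Fluorescence confirms that the tag has folded, but the comparison with untagged lipase rests on the gel.

Could the handling itself break the cells and imitate secretion? A 5000 × g spin is routine, PBS is roughly isotonic, and E. coli generally stays intact overnight in the cold. There is no freezing, EDTA, detergent or osmotic shock, and all the cultures get the same treatment. To explain your result, the fusion cultures would need to be breaking open enough to supply those bands, which would also release their ribosomal proteins, elongation factors and other abundant contents. You would see that on the gel you are already running, as a lysate-like pattern much heavier than in the empty-vector lane. Prominent fusion bands over a sparse background would make handling damage an unlikely explanation, so I would keep the protocol.

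If the pattern holds across the three cultures, with loading matched for cell mass, you can conclude that both mScarlet3 and negatively charged sfGFP increase the amount of full-length LipHu6 recovered outside the cells. In the practical sense, both work as secretion tags, giving you the protein without a disruption step. Allow for the fusions being larger when you compare bands, since they bind more dye per molecule.

That conclusion concerns extracellular yield, which reflects expression and solubility as well as release, and it doesn't identify an export route. I would report it as "fusion to either fluorescent protein increased extracellular recovery of LipHu6 relative to the untagged enzyme."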